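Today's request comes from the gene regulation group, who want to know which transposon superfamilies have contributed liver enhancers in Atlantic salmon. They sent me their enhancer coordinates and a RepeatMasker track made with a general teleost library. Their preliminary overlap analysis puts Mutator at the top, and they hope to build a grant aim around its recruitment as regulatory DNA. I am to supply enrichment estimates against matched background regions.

No choice of background will tell me whether these repeats really are Mutator. The track inherits that assignment from the library, so the overlap could be real while the superfamily is entirely wrong.

First I'll trace the hits to their consensuses, translate each six ways, and test whether the DDE residues and surrounding motifs align with those of verified Mutator-like proteins. Only supported families, including any linked to them by shared ends and target site duplications, enter the Mutator enrichment test. I'll analyse the others individually as unconfirmed repeats. If that is all of them, the grant cannot credit Mutator.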